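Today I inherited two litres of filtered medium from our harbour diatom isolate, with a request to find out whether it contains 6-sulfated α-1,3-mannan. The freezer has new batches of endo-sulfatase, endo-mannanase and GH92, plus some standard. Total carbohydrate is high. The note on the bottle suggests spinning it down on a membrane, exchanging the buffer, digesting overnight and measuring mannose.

I will run an anion-exchange column before adding any enzyme, initially washing at 1.35 M NaCl, eluting at 2.5 M and desalting. I'll keep every fraction and locate mannose by acid hydrolysis. A membrane alone would retain the other polymers, and good enzymes can do nothing in that mixture, making a blank inconclusive. I also need an exo-acting sulfatase before measuring mannose, since these three mainly release mannose-6-sulfate. I will write "not detected" only if the purified fraction is blank and standard spiked into it responds as it does in buffer.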